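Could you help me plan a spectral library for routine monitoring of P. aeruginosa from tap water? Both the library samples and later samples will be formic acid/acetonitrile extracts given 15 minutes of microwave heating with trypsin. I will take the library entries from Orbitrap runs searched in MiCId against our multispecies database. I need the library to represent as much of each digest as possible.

Many peptides in such digests retain three to five uncut trypsin sites. A search with the standard two missed cleavages never scores them, so your library would silently lack over half the identifiable peptides. Allowing five typically doubles or triples the list. Before exporting entries, admit masses up to 6,000 Da, with suitable lengths and charges, and search one representative run at each limit from two to five, always at a 1% false discovery rate. Try higher if counts keep climbing, and build the library at the limit where they level off.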